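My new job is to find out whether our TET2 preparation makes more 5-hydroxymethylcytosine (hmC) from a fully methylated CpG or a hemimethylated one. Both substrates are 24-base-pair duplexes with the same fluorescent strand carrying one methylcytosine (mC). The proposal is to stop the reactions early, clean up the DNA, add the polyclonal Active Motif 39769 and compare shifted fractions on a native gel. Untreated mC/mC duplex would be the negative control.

I should write out the products first. Oxidising the labelled strand gives hmC/C from the hemimethylated substrate, and hmC/mC or hmC/hmC from the fully methylated one. On short duplexes this antibody binds the last two and barely binds the first. Even with identical yields, I would conclude that TET2 strongly prefers full methylation. The negative lane wouldn't warn me, since mC/mC barely binds either, and using the antibody at 1:100 won't rescue hmC/C.

So the strands have to be apart before they meet the antibody. Then both reactions present the same fluorescent strand, and the shift reflects how much of that strand carries hmC.

After cleanup I'll dilute the DNA, heat it to 95°C to denature it fully and put it straight on ice. Since 24-mers can pair up again, I'll include an antibody-free lane beside the pure labelled strand to see that they stay apart. Known mixtures of the hmC and mC versions of that strand will provide a calibration. I'll add antibody last and compare the two substrates by hmC per labelled strand.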